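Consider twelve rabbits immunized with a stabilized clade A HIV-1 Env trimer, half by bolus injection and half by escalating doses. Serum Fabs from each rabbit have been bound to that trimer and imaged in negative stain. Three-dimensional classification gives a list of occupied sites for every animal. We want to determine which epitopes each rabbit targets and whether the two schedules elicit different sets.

Equating each list with the rabbit's repertoire would turn detection failures into absent antibodies.

Let R be the true epitope set. A site enters the matched-trimer list M only if its Fabs bind, the complexes survive, and enough particles form a class. Thus M ⊆ R.

A related trimer the rabbits never received gives another list, H ⊆ R. It may lose strain-specific gp120 binders yet expose subdominant gp41 responses, so neither list need contain the other. Therefore:

M ⊆ (M ∪ H) ⊆ R.

The union is the better lower bound. To obtain it, choose a stable, native-like second trimer that binds the sera. Incubate every rabbit's Fabs overnight with each probe separately (0.5–1 mg Fab, 15 µg trimer), purify by size exclusion, and image similar particle numbers, noting disassembly. Compare schedules on M, H and M ∪ H. Differences confined to M may reflect detectability.

How much H typically adds is poorly established, so repeat M to gauge sampling variation. Sites outside the union remain "not detected with these probes."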